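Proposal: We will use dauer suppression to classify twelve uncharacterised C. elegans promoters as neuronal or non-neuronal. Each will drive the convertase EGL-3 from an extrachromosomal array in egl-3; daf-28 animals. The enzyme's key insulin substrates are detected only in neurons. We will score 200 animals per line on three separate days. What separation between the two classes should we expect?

Review: This design uses a protein's effect to report the address of the cell producing it. That works only if the protein stays home, and one that enters the secretory pathway may not. Here, a promoter active solely in gut could supply enough EGL-3 to suppress dauers and be classified as neuronal. The classes may overlap completely, with some non-neuronal promoters at the top.

Convertase rescue doesn't always require expression in the cells that make the substrate. In this background, intestine can rescue at least as strongly as neurons, and even muscle can rescue partly. Secretion is a possible explanation. The evidence is narrow, and other groups see strictly cell-restricted rescue of other traits, a difference that remains unexplained.

Before building twelve constructs, please test known neuronal, intestinal and muscle promoters against non-transgenic siblings, and compare their expression levels. If either non-neuronal construct rescues, drop dauer suppression as the classifier and use a nuclear fluorescent reporter. Any further claim that a promoter marks cells that normally need EGL-3 should rest on deleting the gene in those cells, backed by single-copy rescue.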